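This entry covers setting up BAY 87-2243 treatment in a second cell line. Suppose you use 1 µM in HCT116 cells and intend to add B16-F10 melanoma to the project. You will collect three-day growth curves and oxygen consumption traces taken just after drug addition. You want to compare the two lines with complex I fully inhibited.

**What to expect:** At 1 µM, both lines slow about equally, yet B16-F10 keeps respiring in the acute assay. It needs around 20 µM. The reason is unsettled, as is whether the gap lasts three days.

**What to do:** Set the dose from respiration. The 20 µM figure rests on few replicates, so titrate above and below it, and around 1 µM for HCT116. Match DMSO at no more than 0.1%. Read basal consumption, then inject drug, oligomycin, separately titrated FCCP, and rotenone plus antimycin A. Keep the lowest dose that abolishes the maximal rate.

**If the dose seems excessive:** Size is a poor test of specificity, and 20 µM spares B16-F10 complex I knockouts. Verify your own dose by treating parental and NDUFS3 knockout cells for 72 hours in high-glucose medium with pyruvate and uridine, alongside vehicle. Also confirm that permeabilized cells lose most pyruvate/malate-driven ATP synthesis but retain succinate-driven synthesis.

**When to proceed:** Go ahead if only parental cells slow. If knockouts slow too, change the dose or inhibitor.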